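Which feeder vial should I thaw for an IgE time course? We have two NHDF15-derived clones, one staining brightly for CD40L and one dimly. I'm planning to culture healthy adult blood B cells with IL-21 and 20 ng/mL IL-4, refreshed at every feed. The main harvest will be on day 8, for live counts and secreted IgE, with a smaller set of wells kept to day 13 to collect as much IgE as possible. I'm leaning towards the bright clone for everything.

Your day 8 readings will arise from two effects of IL-4. It enables IgE production, and, in human blood B cells on CD40L feeders with IL-21, it lowers survival and yield. The first-week losses are greater on a high-CD40L clone, so the bright one is the wrong choice for your main harvest. The dim clone reduces the penalty and delivers IgE by day 8.

Plate about 4,000 feeders per well in 96-well plates a day early. Add 1,000 B cells with 10 ng/mL IL-21, and bring your starting IL-4 dose down to 0.1–1 ng/mL. Give that dose only at plating. When you change half the medium on days 3 and 5, replenish just the IL-21.

Day 13 is a separate decision. On limited evidence, high-CD40L feeders give as much or more IgE at days 11–14, so that harvest deserves both clones.

Thaw both vials. Put all the day 8 wells on the dim clone, and split the day 13 wells evenly between dim and bright.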